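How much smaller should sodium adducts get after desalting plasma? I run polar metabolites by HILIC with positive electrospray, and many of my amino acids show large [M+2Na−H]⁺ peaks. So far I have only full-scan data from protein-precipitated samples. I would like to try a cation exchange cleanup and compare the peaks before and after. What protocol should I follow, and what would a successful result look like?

Many of those peaks may get bigger, even when you remove over 90% of the sodium. Think of adduct area as recovery × ionization efficiency × adduct fraction. The sodium band nearly shuts down ionization at its apex and can suppress what follows. Thinning it restores efficiency while leaving enough sodium to form adducts, so shrinking peaks are a poor test of success.

Start by plotting the sodium formate cluster at m/z 226.95. Expect larger adducts for polar amino acids eluting after it. Expect smaller ones only for the earliest, least polar ones, such as leucine, phenylalanine and tryptophan. Valine may barely move. The evidence is narrow and the explanation is only probable, so check on your own column:

1. Add 300 µL of cold acetonitrile to 100 µL of plasma.
2. Load the supernatant onto a conditioned 30 mg mixed-mode strong cation exchanger, saving the flow-through.
3. Elute with 500 µL of methanol followed by 500 µL of 1:1 methanol and water, each containing 0.0125% ammonium hydroxide. Concentrated ammonium buffer would release the trapped sodium.
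4. Dry all three fractions together and redissolve in 100 µL of 90% acetonitrile.
5. Compare absolute areas with matched, precipitated-only extracts, treating adducts and protonated ions separately.
6. Infuse labelled analytes after the column while injecting each extract and a solvent blank. Plot 100 × (extract signal / blank signal) − 100 for every ion, and compare at each retention time. Values below zero indicate suppression.
7. Spike eight levels and require at least five within ±15% of nominal, as adduct responses can saturate.

Success means a much weaker cluster, less suppression and, for many metabolites, stronger protonated ions. You may lose nearly all your choline and thiamine and some arginine. Run an extraction blank too, because cartridge plasticizers can suppress early peaks.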